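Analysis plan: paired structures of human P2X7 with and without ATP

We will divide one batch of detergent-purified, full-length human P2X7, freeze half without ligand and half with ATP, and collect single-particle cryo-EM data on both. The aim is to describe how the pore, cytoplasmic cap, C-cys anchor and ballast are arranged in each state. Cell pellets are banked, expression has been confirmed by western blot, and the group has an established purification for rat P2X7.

Both reconstructions depend on the amount of cholesteryl hemisuccinate (CHS) present at extraction. We will use 17 mM CHS with 40 mM dodecyl maltoside (DDM). The 8 mM CHS that suits rodent receptors can leave human P2X7 with good extracellular and transmembrane density but weak or absent cytoplasmic density, which would defeat the comparison.

Membranes will be homogenized in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol. The 100 mL extraction will contain 2.04 g DDM and 1.03 g CHS Tris salt, added from a stock sonicated until dissolved. Standard 5:1 and 10:1 premixes cannot supply this roughly 2:1 weight ratio. Following convention, we will mix for 90 minutes and centrifuge at 186,000 × g for one hour, both at 4 °C.

Affinity purification will use Tris-buffered saline with 5% glycerol, 1 mM DDM and 0.2 mM CHS. Size exclusion will use 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM, after which the sample will be divided.

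Before full collection, an early dataset from each half will undergo 3D classification. We will identify classes that agree in their extracellular and transmembrane domains but differ in cytoplasmic density, then divide the number of particles in the complete class by the total in all receptor classes. If many particles are incomplete although a gel shows intact protein, we will revisit the extraction CHS before attributing anything to flexibility or ATP.

Bound sterol will not be an acceptance criterion. Two outer-leaflet CHS molecules per subunit may appear in the apo closed map, but they are not expected in the open map.

The choice of 17 mM rests on qualitative observations, with no established minimum or optimum. Any adjustment will therefore be judged by the fraction of complete particles.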